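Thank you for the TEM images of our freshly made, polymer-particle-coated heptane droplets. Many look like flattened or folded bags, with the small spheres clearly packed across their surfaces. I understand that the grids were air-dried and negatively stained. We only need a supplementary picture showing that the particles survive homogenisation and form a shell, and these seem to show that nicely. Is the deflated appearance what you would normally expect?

Yes, that is just what I would expect. Heptane evaporates as the grid dries, and any remainder goes in the microscope vacuum, leaving the particle layer to collapse like an empty balloon. Folded bags with distinct spheres packed across them are good evidence that the particles survived homogenisation and formed a shell. Had they dissolved or fused, you would see a largely featureless film.

For the supplement, choose an isolated shell with a visible fold and a fairly clean background, since the fold helps distinguish it from a patch of loose particles that dried together. Add a higher magnification inset showing the packing, with scale bars on both. If you have an image of the original particles, placing it alongside shows that their size and shape are retained.

A suitable caption would be: "TEM image of a dried, negatively stained heptane-in-water emulsion droplet, showing intact polymer particles forming a shell. The shell has collapsed following evaporation of the heptane."

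Flattening changes the apparent diameter, so take any quoted droplet size from measurements on the liquid emulsion.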